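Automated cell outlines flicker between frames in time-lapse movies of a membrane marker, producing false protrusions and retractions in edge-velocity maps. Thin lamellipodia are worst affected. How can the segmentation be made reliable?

The likeliest cause is that thin lamellipodia sit so close to background that noise moves them across the threshold. Correct for uneven illumination, background and bleaching, then denoise lightly and replace per-frame thresholding with a trained classifier. Try ilastik first, labelling plenty of faint edges, or fine-tune a U-Net on 20 to 50 corrected frames if that fails.

Apply a three-frame median to the probability maps, then use one cutoff throughout. This also erases single-frame events, so image every 2 to 5 seconds.

If you cannot see the edge by eye, improve the signal with a brighter CAAX marker, 2 × 2 binning or TIRF.

Check against a few hand-traced sequences, and run a fixed cell of similar brightness through the pipeline. Its apparent edge velocity gives you the noise floor.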